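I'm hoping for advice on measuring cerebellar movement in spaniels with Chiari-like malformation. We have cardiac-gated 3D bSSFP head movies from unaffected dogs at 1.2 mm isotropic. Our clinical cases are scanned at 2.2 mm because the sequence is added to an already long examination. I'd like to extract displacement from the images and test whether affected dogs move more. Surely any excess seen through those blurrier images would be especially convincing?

An excess would actually be ambiguous, because diagnosis and voxel size change together in your design. The suitable tool, phase-based optical flow, can return inflated displacements once voxels pass about 1.8 mm. Using the same matrix and physical smoothing does not prevent this. It relies on intensity changes, so voxels containing both cerebellum and cerebrospinal fluid may contribute spurious motion.

Your priority is to scan future cases at 1.2 mm, like the controls. If that takes too long, choose one size no coarser than 1.8 mm and acquire both groups with it.

Next, image one dog twice at each resolution you hope to use. The evidence for the cutoff is slim, the mechanism is unconfirmed, and smaller brains may need finer voxels. If changing resolution shifts the answer more than rescanning does, leave the coarse cases out. There is no established factor for adjusting them.

Finally, tune the filters and smoothing for dogs, apply them unchanged to every animal, and record heart rates under anaesthesia. Report apparent displacement, ideally cross-checked with time-integrated phase-contrast velocity.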